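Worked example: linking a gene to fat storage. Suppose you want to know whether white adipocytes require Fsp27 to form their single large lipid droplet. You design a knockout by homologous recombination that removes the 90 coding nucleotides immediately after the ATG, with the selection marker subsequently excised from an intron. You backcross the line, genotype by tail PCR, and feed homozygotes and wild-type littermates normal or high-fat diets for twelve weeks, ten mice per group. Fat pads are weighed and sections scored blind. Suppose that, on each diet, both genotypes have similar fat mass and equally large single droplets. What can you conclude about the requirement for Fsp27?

Let's suppose we declare Fsp27 dispensable and turn out to be wrong. Where could the error have entered? Littermates cover genetic background, blind scoring covers the histology, and tail PCR confirms that the intended DNA is missing. None of these shows that the protein is missing.

So we draw the allele. The promoter and ATG remain, and we have removed 90 nucleotides, exactly 30 codons. The reading frame is preserved. With the marker excised, there is no cassette to disrupt transcription, and no premature stop to trigger message decay. Unless we happened to disturb splicing, the expected product is Fsp27 lacking residues 2 to 31.

Would that protein work? Fsp27 has about 240 residues. Its CIDE-N domain starts at roughly residue 40, and the regions that target and enlarge droplets lie in the C-terminal half. We have kept all of them. The deletion could affect stability, but it would have to remove nearly all activity to give us a null, and we have no reason to expect that. A functional, shortened protein is the likeliest explanation for normal fat on both diets.

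We therefore cannot conclude anything about whether Fsp27 is required. The result suggests only that those 30 residues are dispensable for these traits. We should sequence the adipose transcript and blot with a C-terminal antibody, expecting a band roughly 3 kDa smaller. Then we should delete the whole coding region or essential exons, confirm protein loss and repeat. In a true null, we would expect smaller fat pads and many small droplets per white adipocyte.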